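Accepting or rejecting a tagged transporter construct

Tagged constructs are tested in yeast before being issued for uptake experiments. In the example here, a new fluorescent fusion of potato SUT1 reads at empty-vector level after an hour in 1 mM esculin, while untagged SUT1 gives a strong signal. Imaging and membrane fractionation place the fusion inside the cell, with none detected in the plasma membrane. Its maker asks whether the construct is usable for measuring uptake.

The fusion is absent from the plasma membrane, where it would have to be to import anything. That explains the background reading, and the plain interpretation stands: this construct does not support uptake.

A negative at 1 mM deserves suspicion when a low-affinity carrier, typically a SUT4, reaches the surface but binds too little esculin to register. One then tries 8 mM at pH 5 and confirms specificity with competing sucrose. Experience with that remedy is limited and inconsistent, so anyone using it should check a concentration series against vector cells. Here the parent has high affinity and the fusion has no access to the medium. Follow the routine procedure.

1. Grow fresh fusion, untagged and empty-vector cultures. The untagged strain is a fitting control because it carries the same transporter.
2. Make the usual 1 mM esculin in 25 mM phosphate near pH 3, which suits potato SUT1. Leave out extra calcium, since high levels inhibit transport.
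3. Resuspend each pellet in 200 µL and shake at 30 °C for 60 minutes, giving all strains equal time to accumulate dye.
4. Collect the cells at 1,300 × g for five minutes and rinse twice in 200 µL of buffer to remove free esculin.
5. Record emission at 454 nm with excitation at 367 nm, and divide by OD600 to correct for cells lost during rinsing.
6. Reject the construct if it again matches vector while the untagged strain is bright. Enter it as "no uptake, not detected at the plasma membrane." This wording matters because the assay cannot say whether the trapped protein is itself capable of transport.
7. Rebuild it with a different linker or with the tag at the other end, since tags can disturb folding and trafficking. Confirm surface localization, then assay the replacement at the same 1 mM.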